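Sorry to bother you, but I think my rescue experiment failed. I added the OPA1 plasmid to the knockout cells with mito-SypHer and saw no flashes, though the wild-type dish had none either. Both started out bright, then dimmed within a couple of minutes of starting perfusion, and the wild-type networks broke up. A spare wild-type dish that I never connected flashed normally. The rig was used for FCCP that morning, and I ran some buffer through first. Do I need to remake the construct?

No, keep the construct. Your wild-type control failed too, so the rescue hasn't been tested yet. My best bet is leftover FCCP, which sticks to tubing and survives a buffer rinse. It collapses the proton gradient, which would explain the dimming, lost flashes and fragmentation.

The other candidate is the perfusion buffer, particularly its pH, glucose or temperature. To separate them, use a flashing wild-type dish for each test:

- Pipette on warm buffer that has never touched the rig. If the cells dim, remake it and check its pH at 37°C.
- Pipette on warm buffer collected through the lines. If only this dims them, you have carryover.
- If neither does, perfuse a dish, checking chamber temperature and reducing the flow to about 1 ml per minute.

For carryover, replace the tubing, reservoirs and plastic connectors. Wash the chamber and manifold with ethanol if compatible, then plenty of water, and keep a separate FCCP line from now on.

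Repeat with fresh dishes once wild-type cells keep flashing through ten minutes of perfusion, or simply use a static bath. Include empty-vector knockouts and look for restored tubular networks as evidence that OPA1 is working. Choose modest expressers, since excess OPA1 can itself fragment mitochondria.

In that repeat, record TMRM too (20 nM for fibroblasts), because OPA1 knockouts can keep depolarising without flashing. Report the frequency of TMRM drops and the fraction with a flash, which rescue may only partly restore. This may not hold in every line, so check that nearly all wild-type drops flash and that your knockouts still show drops.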